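Read hastily, every green spot from a fly's synaptotagmin reporter is an output site of the selected neurons. But one brain region can stain with unrelated genetic drivers, possibly because the reporter is expressed without any driver.

I see a similar trap in retina. Light responses that survive the standard receptor blockers look like a separate pathway, yet can come from the ordinary darkness pathway, probably incompletely blocked. Both readings trust a silence that nobody verified.

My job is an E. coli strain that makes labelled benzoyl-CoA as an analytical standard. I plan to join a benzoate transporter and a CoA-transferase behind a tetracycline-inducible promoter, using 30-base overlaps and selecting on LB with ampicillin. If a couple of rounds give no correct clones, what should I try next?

I too am assuming that something unprompted does nothing, when a faint activity can add up. My promoter could express unbidden like the reporter, and benzoate derivatives in yeast extract would be the input that slips through. The resulting thioester has nowhere to go and probably drains CoA. I could waste weeks on overlaps while selecting against every successful assembly.

Since this pair can be unclonable without induction, I'll enlarge the construct instead of screening more colonies. I'll include biphenyl synthase in the same assembly to release CoA. A slow consumer may cope with traces, though I must measure its cost to my yield. Then I'll confirm that uptake and thioester formation both survive.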